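A microbiologist digesting the milk protein lactoferrin would naturally assume that heating afterwards does nothing but stop the pepsin. Yet it can greatly weaken the digest's antibacterial activity, possibly because active fragments unfold or clump, so a good candidate looks poor. We remind users of this because heat aimed at an enzyme reaches every product in the tube, and some products withstand it badly.

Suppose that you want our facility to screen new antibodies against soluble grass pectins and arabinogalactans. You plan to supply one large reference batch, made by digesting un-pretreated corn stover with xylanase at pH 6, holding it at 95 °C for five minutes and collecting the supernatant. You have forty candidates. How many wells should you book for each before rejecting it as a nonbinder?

Your reference liquid, like the milk digest, would be judged only after its enzyme was cooked. With un-pretreated grass, that step can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably through precipitation of protein-linked glycans. Good antibodies could then fail in every well that you book.

Please end the digest with five minutes on ice. Spin for 15 minutes at 4,000 × g and 4 °C, pass it through a low-binding 0.2 µm filter, and snap-freeze single-use portions for −80 °C storage. Pepsin can be inactivated by raising the pH, whereas your chilled enzyme survives, so we will thaw on ice just before coating. We will set well numbers from a pilot on this material, and accept heated batches only where heated and unheated controls agree.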